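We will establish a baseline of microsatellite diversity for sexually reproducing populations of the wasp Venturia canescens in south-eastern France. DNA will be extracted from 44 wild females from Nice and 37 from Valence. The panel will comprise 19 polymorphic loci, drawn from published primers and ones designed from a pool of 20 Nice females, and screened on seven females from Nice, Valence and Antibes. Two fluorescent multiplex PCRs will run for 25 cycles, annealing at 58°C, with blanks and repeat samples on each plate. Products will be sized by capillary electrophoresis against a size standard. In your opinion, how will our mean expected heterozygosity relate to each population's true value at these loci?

Let's first ask what null alleles could cost us. They make heterozygotes look homozygous, which directly lowers observed heterozygosity, but we calculate expected heterozygosity from allele frequencies. If a locus has three equally common visible alleles and a null at 10%, the true value is 0.72 and we estimate about 0.67. Even four such loci among 19 would lower our mean by only about 0.01. We would need common nulls across most of the panel to lose 0.05, which is unlikely with primers partly designed from local wasps and screened on both populations.

Choosing polymorphic loci from seven females favours variable markers. That could inflate a genome-wide claim, but our target is these same loci, so it hardly matters.

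Next, our diploid females supply 88 and 74 gene copies. The uncorrected estimator therefore runs low by one part in 88 or 74, roughly 0.01 or less, which we remove by multiplying by 2n/(2n−1), where n is the number of females.

We should expect our mean to closely match each population's true value at these loci, within roughly 0.02–0.03, with any null-allele bias probably smaller than that sampling uncertainty.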